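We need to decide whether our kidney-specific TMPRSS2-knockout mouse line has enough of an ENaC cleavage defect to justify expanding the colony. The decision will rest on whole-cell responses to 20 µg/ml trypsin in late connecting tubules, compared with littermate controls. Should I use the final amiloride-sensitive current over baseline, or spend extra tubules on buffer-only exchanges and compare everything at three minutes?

Take the second option. Responding currents usually peak within 3–5 minutes and then fall, so a final reading could make a useful line look unremarkable. This segment's current also rises without trypsin, inflating simple ratios.

Check timing and drift in a few 10–15 minute recordings per genotype, moving the reading for everyone if the peak lies outside that window. Then cycle amiloride and divide the sensitive current at +3 minutes by that at −1 minute. Subtract the mean ratio of time-matched buffer-only cells of the same genotype, and decide on the colony from those corrected values.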